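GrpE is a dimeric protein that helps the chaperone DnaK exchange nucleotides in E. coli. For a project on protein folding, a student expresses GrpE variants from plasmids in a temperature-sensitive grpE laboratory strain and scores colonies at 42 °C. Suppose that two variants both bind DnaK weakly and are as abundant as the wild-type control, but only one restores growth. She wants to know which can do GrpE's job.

**1. Does failure to restore growth establish a defect at 42 °C?**

No. The heated chromosomal GrpE might persist and occupy DnaK. A weak binder would lose that contest even at wild-type abundance, although it might work adequately with DnaK to itself. An empty vector shows only that the resident cannot support growth.

**2. Is the variant that restores growth necessarily functional alone?**

No. Because GrpE pairs with itself, mixed dimers containing a resident subunit might work where purely variant dimers fail. Laboratories have reported bias in both directions for other proteins, so she must test whether either occurs here.

**3. Which experiment would decide?**

She should place chromosomal grpE under a repressible promoter, shut it off, and verify depletion with a blot that tells the two products apart. She should then plate the same constructs in both hosts at 42 °C, keeping temperature from confounding the comparison. Improvement in weak binders, without improvement in a partly defective normal binder, suggests competition. Lost growth suggests that the resident was helping. Each variant should be judged by its performance after depletion.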